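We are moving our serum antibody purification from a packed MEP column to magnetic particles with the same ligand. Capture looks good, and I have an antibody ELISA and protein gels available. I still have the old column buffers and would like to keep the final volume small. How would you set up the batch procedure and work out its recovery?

Start by eluting with 0.5 M acetate at pH 4, keeping the particles near 20 mg/mL. Those two concentrations deserve most of your attention. The usual 50 mM column eluent may recover under a fifth of the bound antibody at that density, whereas tenfold stronger acetate should recover roughly three quarters. Taking a dilute buffer below pH 4 may achieve little. Both better buffering and weaker binding in salt could explain the benefit.

1. Carry out binding and washing in 50 mM Tris-HCl, pH 8, with no added salt. Skip water rinses, which may strip antibody. Keep a sample of every fraction.
2. Prepare the eluent from about 0.08 M sodium acetate and 0.42 M acetic acid, then adjust it to pH 4.
3. Disperse the particles completely in it, mix for ten minutes, and collect the liquid on the magnet. Clumps may reduce recovery.
4. Convert your ELISA readings to masses. Bound antibody is the feed minus the unbound and wash amounts, and release is the eluted amount divided by that. Check albumin by SDS-PAGE, since total protein exaggerates recovery more as acetate rises.
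5. Before committing a full batch, repeat this on aliquots from 0.05 to 1 M acetate at your intended density and loading. Settle on the mildest that yields enough. Purity may be around three quarters at 0.5 M, while 1 M can erase the purification gained at elution and cause precipitation after a freeze and thaw.
6. Before cutting the volume, estimate release with f = 1/(1 + Kc), where c is particle concentration. A starting K of 0.017 mL/mg for 0.5 M acetate predicts about half at 60 mg/mL. Fit K yourself for each buffer.
7. If dilution is acceptable, add a second elution to reach around nine tenths overall.

These estimates rest on rabbit antibody and one non-porous adsorbent, and outcomes elsewhere are mixed, so let your own aliquots decide.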